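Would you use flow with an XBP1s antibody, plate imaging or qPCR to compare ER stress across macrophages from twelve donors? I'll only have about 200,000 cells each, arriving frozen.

I'd use qPCR. It works comfortably with that many cells, covers all three UPR branches and avoids relying on XBP1s staining, which is often dim against macrophage autofluorescence.

Thaw in balanced batches and let the cells recover for 24 to 48 hours in your usual medium with M-CSF, since thawing and attachment can themselves induce stress. Allowing for losses, plan on four 96-well wells of about 30,000 cells per donor. Give two vehicle and two 300 nM thapsigargin for four hours, so that you compare both baseline and responsiveness. Record viability, because poor recovery can masquerade as a donor difference.

Wash off dead cells, lyse in the well and use a low-input RNA kit with DNase, eluting in about 14 µl. Measure spliced and total XBP1, DNAJB9, HSPA5 and DDIT3 against two stable references, such as TBP and RPLP0. Put a pooled cDNA calibrator on every plate, treat donors as your replicates, and rehearse everything on spare cells first.

Imaging is better if you need to know what fraction of cells respond, and takes only 5,000 to 10,000 per 384-well well, provided the antibody is validated. I'd choose flow only for mixed populations that need surface markers to separate them.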